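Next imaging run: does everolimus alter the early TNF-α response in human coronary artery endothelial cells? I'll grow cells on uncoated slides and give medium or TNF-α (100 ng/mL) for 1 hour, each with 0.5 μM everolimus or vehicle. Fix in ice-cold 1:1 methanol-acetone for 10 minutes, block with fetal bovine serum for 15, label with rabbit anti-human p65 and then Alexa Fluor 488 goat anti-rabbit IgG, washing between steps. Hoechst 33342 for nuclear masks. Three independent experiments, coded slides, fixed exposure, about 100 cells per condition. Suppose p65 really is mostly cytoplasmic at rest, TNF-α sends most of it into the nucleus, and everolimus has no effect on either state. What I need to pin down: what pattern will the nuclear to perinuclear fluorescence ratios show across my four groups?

Your ratio depends on both compartments being preserved and measured comparably, so the fixation deserves a look. Methanol-acetone precipitates proteins while removing lipids, and it can lose some soluble material. If free cytoplasmic p65 washed out more readily than DNA-bound p65, that error would not cancel between resting and stimulated cells. To erase the contrast, though, it would have to remove most of the cytoplasmic pool and leave resting cells looking nuclear. p65 is a sizeable protein held in complexes, and cold solvent fixation ordinarily preserves its cytoplasmic staining well. Some shift in the absolute ratios is plausible, but loss of the pattern is unlikely.

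Cell geometry also differs between your two measurement regions. Endothelial cells are thick at the nucleus and thin toward the edge, and cytoplasm above and below the nucleus contributes to the nuclear mask. This can raise the resting ratio, while nuclear light spilling into the ring can lower the stimulated one. Your perinuclear ring samples the thickest cytoplasm, which limits the mismatch, and any shape change after an hour of TNF-α should be small beside the movement of most of the p65. Neither effect should differ appreciably between everolimus and vehicle.

You should see two low groups and two high groups. Medium with vehicle and medium with everolimus should have similar ratios, generally below or near 1, with relatively dark nuclei. TNF-α with vehicle and TNF-α with everolimus should both be clearly above 1, perhaps 2 to 4 as a rough estimate, and similar to each other. The TNF-α increase should therefore be about the same with or without the drug. Subtract background and leave a small gap between the nuclear mask and the ring when you calculate the ratios.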